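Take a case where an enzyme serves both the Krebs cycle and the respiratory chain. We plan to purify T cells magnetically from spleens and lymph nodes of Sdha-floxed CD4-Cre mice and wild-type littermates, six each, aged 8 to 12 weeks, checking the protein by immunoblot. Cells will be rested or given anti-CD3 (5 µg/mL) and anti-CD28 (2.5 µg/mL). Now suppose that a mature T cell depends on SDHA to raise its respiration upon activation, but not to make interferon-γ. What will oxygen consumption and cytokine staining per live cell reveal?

SDHA oxidises succinate to fumarate and feeds the electrons towards ubiquinone, so its loss both interrupts the cycle and removes one input to the respiratory chain. Complex I can still support some oxygen consumption.

We might wonder whether deletion in the thymus leaves us studying abnormally developed cells. To mislead us, that history would have to create a respiratory defect of its own or disable cytokine production. But CD4-Cre acts around the double-positive stage, after the major burst of thymocyte proliferation, and the cells that follow are largely quiescent, with modest energy needs. The respiratory defect is also just what we expect from the missing enzyme, and measuring per live cell allows for any shortfall in numbers. Development is unlikely to change this pattern.

We should therefore see oxygen consumption rise clearly on stimulation in wild-type cells, but little or not at all in knockout cells, with a smaller gap at rest. Interferon-γ staining should be low in both resting groups and rise to broadly similar levels in both after activation.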